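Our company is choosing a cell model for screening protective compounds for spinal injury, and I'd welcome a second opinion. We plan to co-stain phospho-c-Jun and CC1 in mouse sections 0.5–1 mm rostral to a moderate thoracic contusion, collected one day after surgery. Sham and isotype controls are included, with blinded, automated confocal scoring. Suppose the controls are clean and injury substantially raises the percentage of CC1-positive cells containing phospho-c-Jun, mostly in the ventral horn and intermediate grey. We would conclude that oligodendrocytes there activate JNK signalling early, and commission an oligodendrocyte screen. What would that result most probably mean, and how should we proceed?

Which cells would I expect to contain phospho-c-Jun here? The ventral horn and intermediate grey hold motor neurons and interneurons. Many this close to a contusion have damaged axons, and c-Jun phosphorylation is a classic early neuronal response. Grey matter has oligodendrocytes too. But if they were responding, I would also expect a clear signal in injured white matter.

Does CC1 rule out neurons? No. Although raised against APC, it recognises Quaking 7, an RNA-binding protein. Its selectivity depends on which cells express that protein, and injury may change this. It can already label some astrocytes. Stressed neurons could plausibly become CC1-positive as well. The double-positive percentage would then rise with no change in oligodendrocytes.

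Would the controls catch that? Shams show specificity only in uninjured tissue. Isotypes address nonspecific sticking, not real binding in an unexpected cell. Blinding removes observer bias, but the software still treats CC1 as identity. Confocal sectioning reduces overlap between neurons and their satellite oligodendrocytes, so that worries me less.

Could I just exclude NeuN-positive cells? Not safely. Injured neurons can lose NeuN, so they could pass as glia. I need a positive lineage marker in the same nucleus as the phospho-c-Jun.

My reading is that this result would most probably reflect injured neurons being scored as CC1-positive. I am moderately confident, mainly because of the location. I am less sure how they would acquire the label.

I would hold off commissioning the oligodendrocyte screen. First restain spare sections for phospho-c-Jun and CC1 with Sox10 and the neuronal marker HuC/D, scoring grey and white matter separately. If the increase holds in Sox10-positive, CC1-positive cells, the oligodendrocyte model has support. If it lies in Sox10-negative neurons, as I expect, build the screen around spinal neurons.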